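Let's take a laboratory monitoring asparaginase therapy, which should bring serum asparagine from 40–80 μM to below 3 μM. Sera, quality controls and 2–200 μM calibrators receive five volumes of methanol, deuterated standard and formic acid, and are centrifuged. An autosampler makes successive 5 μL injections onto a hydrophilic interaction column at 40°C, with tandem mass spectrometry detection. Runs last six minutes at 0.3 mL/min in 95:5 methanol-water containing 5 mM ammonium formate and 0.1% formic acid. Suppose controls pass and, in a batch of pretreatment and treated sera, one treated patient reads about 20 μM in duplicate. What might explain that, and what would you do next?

Methanol precipitates serum proteins and stops asparaginase, the mass spectrometer selects asparagine by its precursor and fragment masses, and the deuterated standard corrects for recovery and ion suppression. With passing controls, we can measure 20 μM comfortably, at ten times the lowest calibrator.

Because all samples share an injector and column, we might wonder about carryover from a concentrated neighbour. But producing 20 μM would take about 10% of the top calibrator, or 25–50% of a pretreatment serum, whereas carryover of a small, soluble amino acid is normally well below 1%. It would also fall sharply on the next injection and disturb low controls and other treated sera. With matching duplicates in just one patient, we can set it aside. Continued enzyme action in the collection tube would lower the reading, so that cannot explain it either.

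We therefore take the result as real: this patient's asparagine is not depleted. A leading explanation is antibody-mediated neutralization or accelerated clearance of the drug, which can occur without allergic symptoms and is then called silent inactivation. A missed or inadequate dose, or sampling long after dosing, could also account for it.

We would tell the treating team promptly, confirm the dose and collection times, and measure serum asparaginase activity, adding antibody testing if available. Activity below about 0.1 IU/mL when it should still be therapeutic would support changing treatment, typically from an E. coli product to Erwinia asparaginase if inactivation is confirmed.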